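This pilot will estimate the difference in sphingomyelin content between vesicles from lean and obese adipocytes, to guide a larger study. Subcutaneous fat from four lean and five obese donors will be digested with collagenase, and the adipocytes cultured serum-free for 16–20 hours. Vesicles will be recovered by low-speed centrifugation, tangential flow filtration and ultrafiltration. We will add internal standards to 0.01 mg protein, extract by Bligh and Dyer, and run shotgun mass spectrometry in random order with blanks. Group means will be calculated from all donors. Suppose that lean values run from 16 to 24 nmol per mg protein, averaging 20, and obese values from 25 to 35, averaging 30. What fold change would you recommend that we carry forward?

Your means give a ratio of 30 to 20, so the question is whether anything besides vesicle composition could produce that difference.

With four lean donors, one atypical sample could distort the mean, but your ranges leave little room for that. Dropping the lowest lean value raises the lean mean to 21.3, and dropping the highest lowers it to 18.7. The ratio moves only between about 1.4 and 1.6, and every obese value exceeds every lean one. There is no reason to exclude anyone.

The protein denominator is less certain to cancel. Filtration can retain soluble proteins alongside vesicles, and larger, more fragile obese adipocytes may release different amounts. To explain the whole result, however, lean preparations would need 50% more total protein for the same amount of vesicles. Serum-free culture removes the main outside source, and extra protein from ruptured obese cells would tend to shrink your difference. Nothing here indicates a bias of the required size and direction, although particle counts would be a useful addition to the larger study.

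Differences in co-extracted triglyceride could also affect ionisation. A sphingomyelin internal standard added before extraction experiences essentially the same recovery and suppression as the analyte in each shotgun sample, so that error should largely cancel.

I would carry forward a 1.5-fold increase in obese over lean, or 10 nmol more sphingomyelin per mg of preparation protein, using all nine donors. Because a small pilot is imprecise, check that the larger study would also detect roughly 1.25-fold.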